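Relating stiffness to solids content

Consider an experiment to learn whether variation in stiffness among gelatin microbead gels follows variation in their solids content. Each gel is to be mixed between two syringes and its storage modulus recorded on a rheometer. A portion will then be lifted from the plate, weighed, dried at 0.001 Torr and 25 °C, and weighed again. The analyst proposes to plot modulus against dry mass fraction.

In assessing such a procedure, follow the order of operations. High vacuum can mislead when it is applied to the beads before the gel is made. Uncrosslinked porcine type A beads dried in that way wet several times more slowly than air-dried ones, and their delayed gelation lowers a reading taken straight after mixing. Air drying avoids the delay, and an hour in water before mixing removes it.

Here the vacuum is applied only to the finished gel, once its modulus is on record. It cannot have influenced either gelation or the reading. Its sole purpose is to remove water, which it does well.

Transfer the portion promptly to a tared dish and weigh it before evaporation changes its mass. Dry it until successive weighings agree, then divide the net dry mass by the net wet mass. Keep bead preparation and mixing uniform across the gels, as in any comparison of stiffness. The analyst should retain the vacuum step and plot the moduli as measured.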